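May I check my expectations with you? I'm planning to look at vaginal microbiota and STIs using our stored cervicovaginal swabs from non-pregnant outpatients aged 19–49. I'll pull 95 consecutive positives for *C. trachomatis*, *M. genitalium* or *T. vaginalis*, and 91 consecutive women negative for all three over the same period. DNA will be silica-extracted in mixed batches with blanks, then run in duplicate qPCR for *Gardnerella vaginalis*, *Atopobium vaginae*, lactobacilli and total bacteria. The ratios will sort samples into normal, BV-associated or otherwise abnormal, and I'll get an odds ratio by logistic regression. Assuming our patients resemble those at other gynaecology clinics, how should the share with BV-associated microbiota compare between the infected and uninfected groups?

It helps to start with what this kind of ratio test was built for, which is vaginal material from reproductive-age women. It assumes that lactobacilli normally dominate, that BV replaces them with organisms such as Gardnerella and Atopobium, and that the extracted DNA preserves those proportions. Your non-pregnant 19–49-year-olds fit well, with few likely to have the low-oestrogen flora that complicates interpretation after menopause. Properly stored swabs retain bacterial DNA, ratios largely cancel differences in swab yield, and mixed batches spread extraction bias across both groups.

Age deserves a thought because you haven't matched on it. Your infected women will probably be younger, particularly those with chlamydia. To manufacture a twofold or threefold association, though, age would have to be strongly related to BV as well, and BV prevalence varies only modestly across this range. As a rough illustration, if 60% of cases and 30% of controls were young, and youth raised BV prevalence by half, that would create only about a 1.13-fold difference in prevalence. Including age in your regression is sensible, but I wouldn't expect it to remove the association.

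The infections themselves could also disturb the classification, since Trichomonas can accompany lactobacillus-poor flora that isn't typical BV. That may move some cases into your otherwise abnormal category, but is unlikely to erase the excess, because all three infections tend to occur alongside BV.

I'd expect a clearly larger share with BV-associated microbiota in the infected group, and a smaller share with normal microbiota. As rough estimates, that might be 40–60% against 20–30%, with an odds ratio around two to four, which your 95 and 91 women give you a reasonable chance of detecting. It would establish an association, without showing which came first or how much reflects shared sexual exposure.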